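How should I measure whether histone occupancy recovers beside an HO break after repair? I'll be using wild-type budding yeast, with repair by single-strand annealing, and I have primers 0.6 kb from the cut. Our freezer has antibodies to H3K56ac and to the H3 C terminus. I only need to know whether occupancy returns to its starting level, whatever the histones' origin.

**Best answer:** You'll be taking snapshots of something that can be lost as well as gained, so ask whether rapid loss could hide what you want. It probably does with the bacterial DNA clamp ParB, whose closed form seems to reopen too quickly to reveal how much has loaded. At breaks like yours, sirtuins appear to do this to H3K56ac, which stays flat unless they're inhibited and even then rises only briefly.

That may well happen in your cells, but it matters only if your answer depends on the acetyl group. Deacetylation leaves H3 on the DNA, where the C-terminal antibody recognises it either way.

So do standard total H3 ChIP, without inhibitor. Sample before cutting, during repair and afterwards, normalise to input and an uncut locus, and look for a dip followed by a return to baseline.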